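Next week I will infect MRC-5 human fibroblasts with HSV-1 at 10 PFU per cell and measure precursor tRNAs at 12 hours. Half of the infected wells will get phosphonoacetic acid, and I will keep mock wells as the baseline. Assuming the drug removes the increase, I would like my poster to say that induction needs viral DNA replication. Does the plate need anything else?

It needs an ICP4-deficient virus. Phosphonoacetic acid does remove induction in these conditions, most likely by cutting viral expression too far, but the ICP4 mutant induces about as strongly as wild type without replicating.

Measure precursors, viral genomes by qPCR and spike-in-normalized total viral RNA in all groups. Induction without genome amplification shows that replication is not essential. A negative mutant result would be inconclusive, because its expression is reduced too. Add those wells, and word the drug result on your poster as sensitivity to polymerase inhibition.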